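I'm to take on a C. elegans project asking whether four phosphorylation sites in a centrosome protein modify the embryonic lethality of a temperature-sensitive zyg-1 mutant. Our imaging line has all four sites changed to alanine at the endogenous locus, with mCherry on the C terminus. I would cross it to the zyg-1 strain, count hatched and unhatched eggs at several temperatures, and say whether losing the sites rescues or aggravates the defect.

What would a change in hatching belong to? With this line, it could be the alanines, mCherry, both together, or something else in the stock. Normal-looking localization wouldn't tell me which.

The warning I know comes from W303 budding yeast. There, untagged net1-6cdk suppresses several heat-sensitive mitotic exit mutants, yet a C-terminally tagged version reportedly worsens two. Nobody has settled whether the tag or a hidden strain difference explains it. That doesn't establish a reversal in worms, so I need to check with my own gene.

I'll make the four changes alone at the endogenous locus, in the background of our zyg-1 strain, then sequence the gene and confirm any known phenotype. I'll score untagged doubles, tagged doubles and single mutants together, all in that background, at temperatures where hatching has room to rise or fall.

If both versions match, mCherry isn't deciding the outcome. If they don't, I'll add the wild-type protein with mCherry and independently made lines. I'll call rescue or aggravation from the untagged worms.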